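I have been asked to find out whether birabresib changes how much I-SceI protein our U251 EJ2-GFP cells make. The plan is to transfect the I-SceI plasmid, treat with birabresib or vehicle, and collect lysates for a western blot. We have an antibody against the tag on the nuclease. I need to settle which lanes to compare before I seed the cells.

I will run lysates from drug-treated and vehicle-treated cells, both transfected with I-SceI, on the same blot and compare the nuclease bands after correcting for loading. That comparison directly answers the question I was given.

This pairing of drug and cell line does make me pause. Birabresib produces robust GFP fluorescence in U251 EJ2-GFP cells at 72 hours even when no nuclease is present. If I were counting green cells to measure end joining, that extra signal could cancel out a drop in repair. I would then need drug and vehicle samples without nuclease before I could interpret a flat result.

But my measurement is an antibody signal at the size of I-SceI. The cells' fluorescence never enters it, so a greener culture adds nothing to the band. Nor am I drawing any conclusion about repair. There is no call here for a fluorescence background check or a move to pre-cut plasmids.

I will seed matched wells, harvest them together, and blot drug against vehicle as planned.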